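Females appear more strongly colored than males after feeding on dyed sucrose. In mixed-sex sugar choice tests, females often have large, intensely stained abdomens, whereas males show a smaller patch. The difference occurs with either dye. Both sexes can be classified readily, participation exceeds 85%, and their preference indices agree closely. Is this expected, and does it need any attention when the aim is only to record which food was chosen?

Yes, this is expected. Female flies are larger and generally take bigger meals, while the male's dark abdominal tip hides some dye. With both dyes behaving alike, high participation and matching indices, it needs no correction.

Carry on as you are, with a few scoring habits:

- Classify by hue, so a small blue patch counts the same as a full blue abdomen.
- Check pale males from the underside against a white background before calling them unfed or ruling out a mixed meal.
- Pool the sexes, but keep recording them separately, since a new tastant could affect them differently.

Intensity would matter only if you later wanted to measure how much was eaten, in which case you should analyze each sex separately.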